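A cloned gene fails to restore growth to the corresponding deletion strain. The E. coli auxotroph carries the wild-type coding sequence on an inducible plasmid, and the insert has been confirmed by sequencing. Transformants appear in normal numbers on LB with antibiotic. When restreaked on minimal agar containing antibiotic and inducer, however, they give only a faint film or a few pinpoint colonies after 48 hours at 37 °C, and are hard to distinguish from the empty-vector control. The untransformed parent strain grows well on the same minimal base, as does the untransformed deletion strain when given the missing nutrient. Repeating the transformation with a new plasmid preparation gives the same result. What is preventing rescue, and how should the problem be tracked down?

My best bet is that you are inducing too much protein. Transformants look healthy without inducer, and overexpression is particularly hard on cells in minimal medium. Complementation usually needs very little enzyme, so promoter leak alone may be enough, especially for a trace nutrient such as biotin.

Wash fresh transformants twice in saline, adjust to an OD600 of 0.1, and spot tenfold dilutions on minimal agar with and without the missing nutrient, across an inducer series. Try 0, 10, 50 and 500 µM IPTG, or zero and 0.0002 to 0.2% arabinose. Include both the deletion strain and the parent carrying empty vector, and incubate duplicates at 30 and 37 °C for three days.

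If induction inhibits your construct even with the nutrient present, it is toxicity. If it inhibits only without the nutrient, excess enzyme may be disrupting the pathway itself, for example by consuming an earlier intermediate. Either way, use the lowest dose that rescues, which may be zero, or move to a weaker promoter or lower copy number.

If it grows at every dose but only when supplemented, suspect too little active enzyme. Check the ribosome binding site, tag frame and host: T7 promoters need T7 polymerase, which Keio strains lack, and glucose represses arabinose and lac promoters, so try 0.4% glycerol. Run soluble and pellet fractions on a gel. For insoluble protein, lower the temperature, and for soluble but inactive protein, remove the tag.

If expression looks fine, the deletion may be polar on a downstream gene in the same pathway, which the nutrient would also bypass. Excise the resistance cassette or supply that gene too. If even the parent with empty vector struggles, check the antibiotic and inducer concentrations in the plates.

The fallback is the untagged gene under its native promoter on a pSC101 or p15A vector.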